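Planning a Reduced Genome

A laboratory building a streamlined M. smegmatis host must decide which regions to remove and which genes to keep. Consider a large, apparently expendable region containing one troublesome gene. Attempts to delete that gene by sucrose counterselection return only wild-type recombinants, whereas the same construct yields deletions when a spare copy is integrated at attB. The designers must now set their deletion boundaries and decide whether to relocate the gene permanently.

The boundaries depend on whether cells can live without the gene, which has yet to be tested. Every deletion strain in hand still contains it. Direct deletion may have failed because the mutant seldom formed, was outcompeted or tolerated sucrose poorly, and none of these rules out ordinary growth. Keeping the gene on this evidence could complicate the design needlessly.

The deciding experiment is a vector swap. The strain with the confirmed native deletion is transformed with an empty attB vector carrying a new resistance marker. A parallel transformation receives the same amount of that vector containing the gene. Both are plated under the host's intended growth conditions, selecting only the new marker and allowing time for slow colonies. Candidates must have lost the old marker, and nulls are confirmed by PCR and Southern blot.

If verified swaps per microgram are similar, the gene is dispensable and can be included in the planned deletion. If only the gene-bearing vector succeeds, it should be retained. Very rare nulls need sequencing for suppressors, while failure of both vectors calls for regulated depletion.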